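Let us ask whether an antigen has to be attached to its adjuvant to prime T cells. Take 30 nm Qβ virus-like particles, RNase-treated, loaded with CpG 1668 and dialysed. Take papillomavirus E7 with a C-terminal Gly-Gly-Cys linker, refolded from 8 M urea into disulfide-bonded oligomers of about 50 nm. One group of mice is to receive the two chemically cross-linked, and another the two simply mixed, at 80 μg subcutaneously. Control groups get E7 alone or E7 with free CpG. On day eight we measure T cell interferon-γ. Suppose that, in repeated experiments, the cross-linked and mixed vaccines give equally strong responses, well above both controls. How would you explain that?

We should first ask whether the mixture is really unlinked, since E7 that stuck to the particles on its own would make the two vaccines effectively the same. For that to explain equal responses, a substantial share of the E7 would have to bind and stay bound after dilution in tissue fluid full of competing proteins. There is little to drive this. E7 is an acidic protein, the CpG is held inside the capsid, and dialysis removes loose oligonucleotide. Any CpG left on the outside would add negative charge and tend to repel E7. The linker cysteines are largely tied up in the oligomers' disulfides, and without the cross-linker the capsid has no activated groups to capture them. We can reasonably treat the mixture as two separate sets of particles.

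We then consider where those particles go. At 30 and 50 nm, both are too large to pass readily into blood capillaries but small enough to enter lymphatics. Injected at one site, they drain to the same lymph node over the same hours, where dendritic cells take up both. A cell that has ingested E7 oligomers and Qβ can present E7 peptides while the packaged CpG activates it through TLR9. That receptor does not need its ligand to be bonded to the antigen.

The controls fit this account. E7 alone supplies antigen with little activation. Free CpG is a small molecule that disperses more widely and is less efficiently concentrated in the cells that capture particles.

We conclude that, for these particles at this dose, attachment is unnecessary for priming an interferon-γ response. The most likely explanation is that their similar size delivers antigen and adjuvant to the same antigen-presenting cells at the same time, which is the job that cross-linking would otherwise do.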